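When does seeing nothing mean that nothing is there? Stain a patient's fibroblasts for the copper pump ATP7A, and you may see only background despite a full complement of protein. The stain shows the pump when it is crowded into the Golgi, and a scattered variant is too faint.

Or judge a DNA-cutting enzyme by how many fission yeast cells it kills. Aim it near a chromosome end that the cell can spare, and almost all may survive by recombining on a fresh end, however efficient the cutting.

Each method carries an unstated condition, and whatever fails that condition drops out of the count.

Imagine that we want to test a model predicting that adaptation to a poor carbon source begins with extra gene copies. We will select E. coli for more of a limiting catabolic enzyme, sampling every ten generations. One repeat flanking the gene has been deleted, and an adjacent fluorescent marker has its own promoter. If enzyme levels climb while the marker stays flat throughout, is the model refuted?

What is our unstated condition? The pump had to be concentrated, the cut had to be fatal, and here the duplication has to reach across the marker. Selection has no interest in whether it does. We would undercount amplification, and might reject the model using populations that followed it exactly.

You also need a fact from bacterial genetics. Taking away a repeat removes the easiest way to duplicate, but other ways remain, often frequent enough to compete with promoter substitutions. Their endpoints can fall between the closest of neighbours. A climbing marker would support amplification, whereas a flat one cannot exclude it.

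So measure the enzyme's own gene, especially in early samples, before unselected growth lets the copies collapse. Use qPCR against a distant single-copy locus, compare with ancestral replicates, and sequence the promoters of the same clones. Count a clone against the model only if its expression has risen while measured dosage in its lineage has stayed at one.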